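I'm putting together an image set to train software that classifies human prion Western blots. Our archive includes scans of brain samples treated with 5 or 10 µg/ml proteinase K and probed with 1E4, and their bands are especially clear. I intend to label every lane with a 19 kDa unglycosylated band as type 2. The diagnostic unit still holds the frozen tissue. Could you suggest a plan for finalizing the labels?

Label those scans "type undetermined," and get each type from a stronger digest. Under your conditions, type 1 and protease-sensitive abnormal PrP can both appear at 19 kDa, because underdigestion can lower the size that 1E4 reveals.

Ask the unit for an enzyme series reaching 100 µg/ml. Use bands that outlast 25 µg/ml, assigning type 1 for 21 kDa and type 2 for 19 kDa corroborated by 3F4. Leave vanishing signals untyped. That cutoff has slender support, so accept only doses where both reference types read properly and non-CJD tissue shows nothing.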